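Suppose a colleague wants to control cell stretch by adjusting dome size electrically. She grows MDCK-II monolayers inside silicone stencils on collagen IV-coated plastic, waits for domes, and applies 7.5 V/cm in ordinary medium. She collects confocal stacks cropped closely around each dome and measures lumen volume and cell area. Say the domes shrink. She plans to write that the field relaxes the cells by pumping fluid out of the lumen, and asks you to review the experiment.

Each dome is attached to a monolayer that is free to move, just outside her cropped images. In a DC field, an MDCK-II sheet migrates toward the cathode while its domes deflate. Where PI3K inhibition stalls that migration, the domes inflate instead. Her shrinkage could reflect outward transport, leakage or mechanical collapse, and volume alone cannot separate them.

She should repeat the experiment this way:

1. Remove the silicone stencils, which can absorb the inhibitor.
2. Preincubate with 25 µM LY294002 for 60 minutes at 37 °C, then perfuse at that concentration throughout. Avoid 50 µM, which reverses migration.
3. Run four conditions: neither field nor drug, field alone, drug alone, and both.
4. Start with one hour of baseline, four hours at 7.5 V/cm (about 1.1 mA/mm²) and three hours of recovery, a schedule borrowed from cysts.
5. Acquire 1 µm confocal slices every ten minutes, widening the view to include the surrounding sheet.
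6. In the treated cultures, choose domes whose surroundings barely move, without looking at their volumes.
7. Compare their volume changes with those of the drug-only domes.

If migration persists, she should adjust the dose, and if stationary domes deflate, she should test for leaks. Should untreated domes inflate in the field on the repeat, she can omit the drug. If drug-only domes swell as much as stimulated ones, the field gets no credit.

Inflation would not reveal which way her untreated domes were pumping, since the inhibitor might itself alter transport, junction tightness or wall tension. She should drop the sentence about outward pumping. If the stalled domes outgrow their controls, she should report field-driven inflation under PI3K inhibition and relate her cell areas to that response.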